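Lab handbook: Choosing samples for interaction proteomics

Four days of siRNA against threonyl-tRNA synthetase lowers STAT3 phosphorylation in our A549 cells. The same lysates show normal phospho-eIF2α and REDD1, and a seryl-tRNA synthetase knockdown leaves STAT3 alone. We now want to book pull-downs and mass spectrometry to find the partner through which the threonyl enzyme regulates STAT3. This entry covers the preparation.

Measure protein synthesis before booking the pull-downs.

1. Pulse both knockdowns with [³⁵S]methionine/cysteine on day four. Those blots can look normal with roughly 70% of synthesis gone, and synthetases differ.
2. Normalize acid-precipitable counts to cell number, subtract a cycloheximide-blocked background, and divide by the similarly corrected non-targeting value. This gives the fraction remaining.
3. If synthesis falls, match the deficit for four days with cycloheximide and, separately, lactimidomycin. Brief treatment misses adaptation.
4. Reconsider the search if phospho/total STAT3 drops too, because reduced translation could explain the effect without any partner.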